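When does a failed test mean that the subject cannot do the task? Consider yeast given a foreign phosphate transporter in place of their own. The transporter may carry some phosphate and still produce no colonies, probably because visible growth needs it to deliver everything the cell consumes.

Or consider a rat recovering from spinal injury, placed on a turning rod. It may be able to stay on and decline to try, earning the same zero as a paralysed animal. Both tests bundle the ability with another demand, and so report less ability than exists.

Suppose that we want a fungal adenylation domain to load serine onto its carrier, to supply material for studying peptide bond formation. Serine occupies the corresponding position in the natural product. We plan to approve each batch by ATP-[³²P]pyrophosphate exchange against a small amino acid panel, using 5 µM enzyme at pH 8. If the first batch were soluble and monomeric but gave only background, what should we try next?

Ask what our approval test has bundled in. Loading a carrier takes forward adenylation, but exchange also insists on the reverse. That is our equivalent of feeding a whole cell or being willing to perform. A competent domain can give no exchange at all, probably because its reaction is practically irreversible. We could throw away batch after batch that would have served us.

You can rest a rat and try again, but repetition is unlikely to help here. Before changing the construct or extending the panel, rerun the panel by hydroxylamine trapping, which drops the need for reversal. Use 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine, for 16 hours at 30 °C. Read the iron complex at 540 nm against blanks. If serine registers, look for an 87 Da gain on the phosphopantetheinylated construct. Because some domains add several residues and hide that shift, supply only about two equivalents of serine and ATP.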